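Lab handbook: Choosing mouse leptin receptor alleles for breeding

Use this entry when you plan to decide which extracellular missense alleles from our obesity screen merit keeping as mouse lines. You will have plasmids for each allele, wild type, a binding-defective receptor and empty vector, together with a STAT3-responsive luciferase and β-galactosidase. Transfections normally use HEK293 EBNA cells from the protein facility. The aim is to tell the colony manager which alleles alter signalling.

These data usually come from one transfection at one generous DNA dose, read after adding leptin. For some receptors, an assay in production cells can pass a variant that fails elsewhere, so take these precautions before retiring an allele.

1. Retest apparent passes in a hypothalamic line alongside EBNA cells, because the phenotype concerns leptin signalling in the brain.

2. Use three receptor DNA doses in triplicate, since abundant receptor might conceal partial activity loss.

3. Keep leptin treatment, reporter, timing and serum alike. Otherwise, differences between cells are confounded with differences between assays.

4. Include all controls in both hosts. The binding-defective receptor shows that severe loss is detectable, but cannot vouch for a pass.

5. Divide luciferase by β-galactosidase to correct for transfection. Calculate (allele − empty vector)/(wild type − empty vector) per host and dose, as backgrounds differ.

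6. Follow the hypothalamic result if only EBNA passes an allele at every dose. If lower doses or matched conditions unmask the defect in EBNA, adopt them for the screen.

7. Log "no defect detected under these conditions" when both hosts pass the allele and the defective control fails. Keep any allele that has passed only in EBNA unclassified, and retain its mouse line.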